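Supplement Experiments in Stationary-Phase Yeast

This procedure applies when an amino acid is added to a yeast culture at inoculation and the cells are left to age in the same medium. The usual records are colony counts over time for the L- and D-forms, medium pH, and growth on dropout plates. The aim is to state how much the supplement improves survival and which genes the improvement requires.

A compound can extend lifespan even after its obvious mechanisms have been excluded. D-serine cannot stand in for L-serine nutritionally and leaves pH alone at 10 mM, yet at 10–30 mM its survival curve falls between those of L-serine and untreated cells. At 5 mM it resembles no treatment.

1. Always age untreated cultures beside matched L and D doses spanning 5–30 mM. Without them, a benefit from D is invisible.
2. Compare mean lifespans, with confidence intervals, dose by dose. L minus untreated measures the whole benefit, D minus untreated checks the control, and L minus D measures stereospecificity.
3. Record growth rescue, pH and acetic acid separately. Each addresses one explanation, and none proves inactivity.
4. Challenge mutants at an L-only dose and then at higher ones, which can mask gene dependence. Give each its own untreated baseline and a glucose-restricted culture to confirm that its life can still be extended.
5. Repeat the series whenever the strain, medium or amino acid changes, because these thresholds come from one auxotroph in synthetic complete medium.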